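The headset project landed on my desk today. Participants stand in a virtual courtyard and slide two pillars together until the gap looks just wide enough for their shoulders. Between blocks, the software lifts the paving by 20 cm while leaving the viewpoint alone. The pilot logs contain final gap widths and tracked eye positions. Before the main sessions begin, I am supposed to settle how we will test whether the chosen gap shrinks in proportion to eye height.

Tracking tells me where the eyes are, but people may feel their eye level lies well off the geometric horizon, and lifted paving can draw it upward. Subtracting 20 cm could therefore exaggerate the experienced drop. I'll add a closing block in which each wearer places a horizontal line between the pillars at apparent eye level, eight times per paving level. Its mean height above the current paving becomes that person's denominator for gap width. Scaling to this height remains unproven, so I'll present subjective and geometric ratios together and check whether either holds steady.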